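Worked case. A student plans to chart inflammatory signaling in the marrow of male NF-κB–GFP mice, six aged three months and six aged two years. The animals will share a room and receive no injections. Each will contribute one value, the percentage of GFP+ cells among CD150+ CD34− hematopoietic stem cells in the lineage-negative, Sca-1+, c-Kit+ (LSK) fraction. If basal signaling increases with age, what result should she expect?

Her single value is meant to report one process, but several set it. Whenever groups differ in how fast something is removed, its abundance can move against the process of interest. Thus a drug that stops immune cells shedding the receptor CD16a can leave them with less of it inside tumours, probably because synthesis and internalisation also change there.

For the student, the positive fraction, when small, is roughly the rate of detectable activation divided by the combined rates of GFP loss and excess exit from the gate. Weak chronic signaling may add nothing to the numerator, while differentiation of strongly activated old cells may enlarge the denominator. Neither effect is established, but old mice can indeed show a lower percentage despite higher signaling.

She should be ready for that reversal, and judge activity by phospho-p65 in fresh LSK cells, together with stem cell Il6 mRNA, IL-6R and TLR4. To interpret GFP, she should first test induction for eight hours with and without 200 ng/ml LPS plus 1 µg/ml Pam3CSK4. She should also plate 500 positive or negative stem cells from each age in methylcellulose, replate 5,000 cells after twelve days, and ask whether positive cells show a greater colony deficit in old mice.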